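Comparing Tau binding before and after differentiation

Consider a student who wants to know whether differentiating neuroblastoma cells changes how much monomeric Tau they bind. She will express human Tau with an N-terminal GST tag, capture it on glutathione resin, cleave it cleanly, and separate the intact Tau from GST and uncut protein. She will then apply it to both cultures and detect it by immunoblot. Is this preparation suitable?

It is. Tag position becomes a concern when a bulky partner stays on Tau during the assay. N-terminal APEX2, for example, can abolish binding to neuroblastoma cells, which is why such fusions are best made at the C-terminus and checked for binding. Here the GST is gone before Tau meets a cell, so recloning would gain nothing.

The student should keep her construct, incubate both cultures with 200 nM Tau for 30 minutes at 4 °C, wash cold, and compare equally loaded lysates beside the input and untreated cells.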